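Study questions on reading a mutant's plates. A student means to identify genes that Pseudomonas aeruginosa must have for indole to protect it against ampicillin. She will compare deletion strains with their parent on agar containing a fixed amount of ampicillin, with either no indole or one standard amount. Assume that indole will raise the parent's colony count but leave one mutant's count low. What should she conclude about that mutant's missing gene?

**1. Most people would first list the gene as required. Is that justified?**

It is not. In P. aeruginosa on ampicillin agar, deleting the efflux gene oprM or mexB, or the β-lactamase gene ampC, removes protection at one indole concentration while leaving it at another. The efflux mutants are protected by less indole than the parent, and some other ampicillin-sensitive mutants need more, for reasons still unsettled. She can say only that protection was not detected at her concentration.

**2. What experiment should follow?**

She should vary indole in both directions. First, she finds an ampicillin dose for each strain that cuts counts strongly and similarly without indole, leaving some countable. She then spots serial dilutions of parent and mutant on LB agar with 0, 0.25, 1 and 2 mM indole, plus her original amount, each with and without ampicillin. Each concentration is enclosed separately, since indole vapour protects the related P. putida.

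At 24 hours, she divides the count with ampicillin by the count without it at each indole level, treating empty spots as detection limits. A fraction reproducibly above the indole-free fraction means protection. She also regrows survivors for 24 hours in plain LB and retests without indole, because a lasting gain points to stable resistance instead.

**3. How does she act on the outcome?**

If indole alone impairs growth, she goes lower, and if the parent is unprotected, she repairs the assay first. Protection at her original amount suggests that the ampicillin dose was at fault, so she matches inhibition for the other mutants. Protection only at another amount means titrating every unprotected mutant. Either outcome shows that the gene is not strictly required.

If only the parent responds, she adds 0.05, 0.1 and 0.5 mM. She claims a requirement within that tested range only if protection stays absent and restoring the gene brings it back.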